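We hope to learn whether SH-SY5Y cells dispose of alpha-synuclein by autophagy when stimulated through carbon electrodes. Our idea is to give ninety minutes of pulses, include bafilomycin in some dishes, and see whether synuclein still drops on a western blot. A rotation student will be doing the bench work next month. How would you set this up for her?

Have her verify bafilomycin in stimulated dishes of your own line. In these cells, stimulation can lower drug-elevated LC3-II to about vehicle level, so an unstimulated pilot can falsely reassure you. She should run vehicle and bafilomycin, each with pulses and with an identically handled sham, keep the drug present, and harvest as the pulses end. Blot for LC3-II and compare its rise over vehicle in the two pairs. If that rise is clear and at least as large with pulses, count continued synuclein loss against autophagy. Otherwise, leave the question open.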